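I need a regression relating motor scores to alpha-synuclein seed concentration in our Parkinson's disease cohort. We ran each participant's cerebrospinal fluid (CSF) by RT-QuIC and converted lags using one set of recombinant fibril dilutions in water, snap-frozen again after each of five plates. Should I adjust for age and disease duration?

Probably, but repair the concentrations first. Freezing fibrils in water can shorten lags with successive cycles, especially in weak standards, making later participants read falsely low. Recombinant seeds in CSF show no obvious shift. Because the slope changes, a plate offset cannot fix this.

Rerun against standards freshly diluted in seed-negative CSF. CSF itself accelerates or inhibits seeding depending on the laboratory, so also spike one dose into several donors' negative CSF alongside water. Carry that spread into your regression as measurement uncertainty, and treat differences between participants as approximate.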